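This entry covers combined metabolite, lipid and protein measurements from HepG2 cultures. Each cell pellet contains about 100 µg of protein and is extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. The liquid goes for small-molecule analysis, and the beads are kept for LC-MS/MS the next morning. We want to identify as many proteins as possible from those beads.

Protein aggregated on silica counts toward identifications only if digestion releases its peptides. A short, hot digest should identify roughly a quarter more proteins than standard trypsin overnight at room temperature.

1. Resuspend the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide to reduce and alkylate cysteines.
2. Add 10 µg of heat-stable rapid trypsin, since ordinary trypsin may not tolerate heating.
3. Shake at 60 °C and 1,000 rpm for 40 minutes, even with the whole night available. To save enzyme at little cost in depth, use 4 µg for 60 minutes.
4. Collect the supernatant, stop digestion with 50 µL of 2.5% trifluoroacetic acid, and desalt.
5. Judge the digest by identifications, sequence coverage and reproducibility. Missed cleavages ignore whatever stayed on the beads, so an overnight digest can score best on them while finding the fewest proteins.

Support for this procedure is narrow, so confirm it on your cells with about four replicates per digest at equal protein input.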